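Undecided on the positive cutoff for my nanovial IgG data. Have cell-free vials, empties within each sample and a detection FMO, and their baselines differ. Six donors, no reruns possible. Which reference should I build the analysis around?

Build it around the empty vials within each sample. They shared the cells' medium, staining and washes, so they best capture each donor's background, including IgG drifting over from neighbors. Cell-free vials show reagent background and the FMO shows autofluorescence and spillover, so different baselines are expected.

1. Gate single vials, then separate empties from those with a live cell using the cell stain. Keep the empty gate conservative, since missed cells inflate its tail.
2. Set each sample's cutoff at the 99th percentile of its empties, ideally from at least 1,000 events, and use that rule for all six donors.
3. Apply it to cell-containing vials in the FMO. If clearly more than 1% pass, the cells add background, so use the higher of the empty and FMO cutoffs throughout.
4. Report percent positive and median intensity alongside the empty median, treating donors as your replicates.
5. Repeat at the 95th and 99.5th percentiles to see whether your conclusions hold.

Before finalizing, plot each sample's empty median against its secretor frequency. If they rise together, shared IgG is probably raising the cutoff and hiding weak secretors in your strongest samples, so also show results with a common cell-free threshold. That is also your fallback, applied to every donor, if empties are too scarce.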